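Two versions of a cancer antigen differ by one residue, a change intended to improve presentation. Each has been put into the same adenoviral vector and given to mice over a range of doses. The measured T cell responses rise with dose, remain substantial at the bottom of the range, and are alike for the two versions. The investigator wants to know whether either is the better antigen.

Each response arises in two stages. The dose determines how many cells are transduced, and each cell then supplies some stimulus to T cells. As an unproven working model, write log response = log(cell number) + log(stimulus per cell) + constant.

Subtract wild type from mutant at a matched dose, and only the per-cell term remains. If adenoviral expression pushes that term to its ceiling for both versions, the difference is zero. Dilution may leave it there, because a transduced cell cannot receive less than one vector genome. Even sloping, overlapping curves can therefore conceal a better antigen.

It follows that you should change the delivery. Prime and boost about ten mice per group intramuscularly with lipid nanoparticle mRNA, starting from 1.5 µg and choosing a dose at which wild type responds detectably but well below its adenoviral level. Assay against wild-type antigen, then back-transform the difference in mean log responses and its confidence limits to obtain a fold ratio. Since presentation can depend on species, also compare the vectors in human dendritic cells, paired within about six donors.

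Favour the mutant if it wins reproducibly without losing in the intended vector. Abandon it if these tests also exclude a useful gain.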